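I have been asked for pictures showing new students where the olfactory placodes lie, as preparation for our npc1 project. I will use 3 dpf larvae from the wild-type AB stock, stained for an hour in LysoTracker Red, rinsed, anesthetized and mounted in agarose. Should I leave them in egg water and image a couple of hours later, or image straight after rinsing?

Motion blur would be most people's concern, but anesthetic and agarose will keep the fish still. Prompt imaging does give me pause, because a stain that everyone takes up can conceal differences in how long it stays. In an npc1 incross, mutants start only slightly brighter, and picking them takes two hours of washout while the siblings fade.

That problem requires a mixture of genotypes to tell apart. These are all AB fish, and I only need to show where an organ is. There are no mutants for a wait to reveal, and it would dim the very structures I want to photograph. I will rinse, mount and image straight away.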